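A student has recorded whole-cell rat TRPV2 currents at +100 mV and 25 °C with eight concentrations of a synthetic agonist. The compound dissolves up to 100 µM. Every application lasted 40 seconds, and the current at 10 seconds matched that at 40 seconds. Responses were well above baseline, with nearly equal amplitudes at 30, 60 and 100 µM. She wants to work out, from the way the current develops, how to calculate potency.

An end-of-application current represents steady state only when the channel settles faster than the application ends. Approximate the response to a concentration c, applied from baseline, as a single relaxation:

I(c,t) = Iss(c) × [1 − exp(−t/τ)].

Here Iss is the steady current and τ is a time constant that can depend on c. If τ is comparable to t or longer, the bracket shrinks each point by a different factor and distorts the curve.

That happens with weak, poorly soluble agonists of rat TRPV2. Enlarging Iss alone does not remove the bracket, which is why those agonists call for an agonist-free priming ramp to about 60 °C followed by recording at 42 °C.

In her recordings, however, I(c,10 s) equals I(c,40 s). The exponential has already vanished, so the measured current is Iss and no heating is needed.

She should subtract the baseline and fit the usual relation, with Hill coefficient h:

Iss = Imax/[1 + (EC50/c)^h].

Her three highest concentrations define Imax, and she can report the fitted EC50 at +100 mV and 25 °C.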